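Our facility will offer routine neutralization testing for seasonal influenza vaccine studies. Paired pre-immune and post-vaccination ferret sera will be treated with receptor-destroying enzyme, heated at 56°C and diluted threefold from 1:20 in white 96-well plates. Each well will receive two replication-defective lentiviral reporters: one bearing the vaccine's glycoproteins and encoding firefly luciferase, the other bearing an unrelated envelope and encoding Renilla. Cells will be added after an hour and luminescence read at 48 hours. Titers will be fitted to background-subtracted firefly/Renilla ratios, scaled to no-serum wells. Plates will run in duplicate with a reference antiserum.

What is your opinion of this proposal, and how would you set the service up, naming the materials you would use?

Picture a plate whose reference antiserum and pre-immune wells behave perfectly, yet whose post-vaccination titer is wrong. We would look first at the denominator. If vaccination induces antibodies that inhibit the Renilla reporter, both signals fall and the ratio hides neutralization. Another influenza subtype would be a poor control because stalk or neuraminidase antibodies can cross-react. VSV-G, the usual choice, avoids those antibodies, but does lacking shared epitopes mean that ferret serum leaves it alone? Heating removes complement and the enzyme removes sialylated inhibitors. Neither clears every lipoprotein, natural antibody or other heat-stable factor, and at 1:20 any of these could hinder one envelope's entry. Such inhibition would fade with dilution and be absent from the no-serum wells, so scaling would not cancel it. If half the Renilla were lost, a true 20% infectivity would read as 40%, understating the titer. Every result depends on this denominator, so we should choose the envelope by measurement before opening the service.

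We would make Renilla reporters with VSV-G and with an RD114-derived envelope such as RdPro, which uses a different receptor. We would test each against several treated pre-immune and immune ferret sera from 1:20 onward, adopting only one whose raw signal stays within the no-serum scatter with no dose trend. We would then run your design using HEK293T/17 cells, psPAX2, protease-activated vaccine-matched HA and NA firefly reporters, Denka Seiken RDE II and Promega Dual-Glo.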